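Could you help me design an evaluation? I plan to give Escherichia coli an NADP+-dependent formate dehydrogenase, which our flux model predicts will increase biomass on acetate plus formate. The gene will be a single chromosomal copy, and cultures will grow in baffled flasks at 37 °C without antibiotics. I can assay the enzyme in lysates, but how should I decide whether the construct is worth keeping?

Plasmid loss is the usual fear without selection, but your gene is in the chromosome. I'm more interested in the fact that your prediction counts what a change supplies and leaves out what it might damage. Living cells experience both, and if the two are similar in size, a working modification looks useless.

What you supply is NADPH, in aerated cells whose terminal oxidases formate may inhibit. Hindered respiration can produce reactive oxygen species, and surplus reducing power might produce more. Your growth comparison would then understate the enzyme's value, and neither model nor lysate would explain why.

An NADPH-generating enzyme can conceal its benefit through oxidative stress in the yeast Yarrowia on formate. Findings elsewhere point in both directions, so find out whether it happens in your bacterium before discarding anything.

Set up four groups, each with at least three independent clones: parent and engineered cells, with and without a radical scavenger. Try butylated hydroxytoluene at 10 mg/L against a matched solvent control, going lower if it inhibits the parent, since that dose comes from yeast. Divide the engineered-to-parent biomass ratio with scavenger by the ratio without it, and measure reactive oxygen in all four groups. If that quotient is convincingly above one and the protected engineered cells outgrow the protected parent, keep the construct, even if it gives nothing alone.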